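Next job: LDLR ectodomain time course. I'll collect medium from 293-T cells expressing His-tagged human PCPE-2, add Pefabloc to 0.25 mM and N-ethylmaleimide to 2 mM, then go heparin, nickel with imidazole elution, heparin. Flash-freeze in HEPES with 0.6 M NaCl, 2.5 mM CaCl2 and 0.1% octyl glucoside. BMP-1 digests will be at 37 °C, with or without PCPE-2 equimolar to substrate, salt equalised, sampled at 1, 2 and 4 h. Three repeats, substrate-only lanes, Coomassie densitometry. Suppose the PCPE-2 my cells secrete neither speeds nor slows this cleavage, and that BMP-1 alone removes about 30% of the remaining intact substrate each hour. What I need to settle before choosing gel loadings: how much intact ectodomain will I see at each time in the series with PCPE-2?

Your PCPE-2 first sits in medium with two covalent reagents, so it is worth asking whether it emerges as the protein your cells secreted. N-ethylmaleimide mainly attacks free thiols, whereas the cysteines of its CUB and NTR domains are paired in disulfides. Pefabloc can leave stray adducts, but these should be limited at 0.25 mM. The protein then experiences ordinary salt and imidazole elutions and a quick freeze with calcium present. Some might aggregate, but turning a neutral protein into an effective inhibitor this way is unlikely.

It could also bring something inhibitory into the digest. Imidazole or leached nickel could affect a zinc protease at sufficient concentration, but the final heparin step washes most of both away. Free Pefabloc and N-ethylmaleimide face three columns, and neither targets metalloproteases. Octyl glucoside does come along, but 0.1% is about 3.4 mM, well below its critical micelle concentration even before dilution. Salt is the likeliest influence, and you have equalised it. Even a 20% fall in rate would only raise the final band from 24% to about 32%, leaving your loading choice unchanged.

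Expect about 70% intact ectodomain at 1 h, 49% at 2 h and 24% at 4 h with PCPE-2, the same as with BMP-1 alone. Loading the equivalent of 2 µg starting ectodomain per lane gives roughly 1.4, 1.0 and 0.5 µg intact protein, all suitable for Coomassie densitometry against the substrate-only lanes.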